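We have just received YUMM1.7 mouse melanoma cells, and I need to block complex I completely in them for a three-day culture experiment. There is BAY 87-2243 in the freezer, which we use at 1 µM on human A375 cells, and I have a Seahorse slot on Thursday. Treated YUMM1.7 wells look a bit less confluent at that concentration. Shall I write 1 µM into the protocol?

Use Thursday's slot to find the lowest dose that abolishes uncoupled respiration in YUMM1.7, testing up to at least 20 µM. Mouse cells may need around twentyfold more than human cells, though that estimate rests on few lines, and sparser wells can reflect partial blockade. Using optimized FCCP, divide the treated maximal rate by the vehicle rate, each minus its rotenone/antimycin background, and look for nearly zero. Keep that dose, even if it seems large, provided matched complex I knockouts grow unhindered by it over 72 hours with pyruvate and uridine.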